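A worm with GFP fused to its developmental protein LIN-28 looks perfectly healthy, and makes a normal amount of the protein. But the fusion is slightly weak. Delete the sites that repress the gene, and development still looks normal, although the same deletion delays it in untagged worms. You would think those sites dispensable.

Now take budding yeast. A mutant form of the cell-cycle protein Net1 helps certain strains that struggle to finish mitosis. Add a detection tag, and it reportedly harms them instead, for unknown reasons. We can't claim a common mechanism, but in both organisms the verdict on a mutation depends on whether a label accompanies it.

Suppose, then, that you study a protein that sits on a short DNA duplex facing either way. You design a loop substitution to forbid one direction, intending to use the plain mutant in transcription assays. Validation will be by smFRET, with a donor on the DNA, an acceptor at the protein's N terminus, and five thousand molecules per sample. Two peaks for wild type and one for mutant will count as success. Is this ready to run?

Match up the pieces. The acceptor is our tag, and the substitution is our edit. The wild type with two peaks is our healthy worm: it tolerates the label, which tells us little about a second insult. Here the dye might crowd the DNA in just one direction. Add a mild substitution, and that peak vanishes, while binding stays tight the other way round. Five thousand molecules would merely make the wrong answer precise.

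We know from dockerin–cohesin complexes that a terminal dye can counterfeit a knockout, with the supposedly forbidden orientation still the majority in unlabelled protein. For your protein we can only suspect it, so add a test. Establish a readout that needs no fluorescence, perhaps a footprint that distinguishes the two directions. Apply it to the mutant complex with and without dyes, and ideally to both wild-type forms. Turn each fraction f into odds, f/(1−f), and divide labelled by unlabelled. A ratio well below one for the targeted direction exposes the bias. Interpret your transcription assays using the unlabelled fraction.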